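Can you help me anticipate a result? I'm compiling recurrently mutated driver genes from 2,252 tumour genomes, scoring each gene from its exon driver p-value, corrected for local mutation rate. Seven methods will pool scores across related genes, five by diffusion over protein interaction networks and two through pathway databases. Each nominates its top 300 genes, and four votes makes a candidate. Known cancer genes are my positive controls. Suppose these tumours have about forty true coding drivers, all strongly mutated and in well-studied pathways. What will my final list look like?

A vote here responds to a gene's pooled score, which can come from its own mutations or entirely from its neighbours. An unmutated binding partner of a strong driver receives diffused signal, and an unmutated pathway member inherits its pathway's score. Correcting for local mutation rate does not prevent either effect.

The fixed quota makes this a large problem. With only forty true drivers, each method must fill at least 260 of its 300 places with non-drivers. If those choices were independent and random across about 20,000 genes, almost none would collect four votes. But all seven methods start from the same strong signals, and networks and pathway databases describe much the same well-studied biology. They will repeatedly choose the same neighbours and hubs, and the five diffusion methods can reach four votes alone.

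The positive controls will not expose this, because known drivers will be recovered however many bystanders accompany them. The extra genes will also look convincingly cancer-related, even though no further drivers exist.

The final list should contain nearly all forty drivers, outnumbered by their partners and pathway companions. A rough expectation is 100 to 300 genes, depending on overlap between methods, with most showing unremarkable mutation p-values. To make it a driver list, require mutation evidence from each gene itself and replace the quota with a calibrated significance threshold. Rerunning with the forty strong scores retained and all others shuffled will show which candidates arise through proximity alone.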